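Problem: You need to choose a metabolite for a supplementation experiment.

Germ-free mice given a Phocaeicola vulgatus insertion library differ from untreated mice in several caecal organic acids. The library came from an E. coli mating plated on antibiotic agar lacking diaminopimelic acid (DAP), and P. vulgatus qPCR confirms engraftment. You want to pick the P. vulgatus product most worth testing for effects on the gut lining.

Action: Exclude the mating donor before ranking candidates. It can survive this selection, colonise the mice and alter organic acids while remaining invisible to your qPCR. Its frequency is unknown, so test directly. Culture the inoculum aerobically with and without DAP. Regardless of the outcome, examine mouse DNA by shotgun profiling or E. coli qPCR, including germ-free, blank and donor-spiked controls. Verify positives by culture and donor-specific markers. If donor is present, describe a mixed exposure and shortlist only differences that recur with pure P. vulgatus or a verified donor-free library.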